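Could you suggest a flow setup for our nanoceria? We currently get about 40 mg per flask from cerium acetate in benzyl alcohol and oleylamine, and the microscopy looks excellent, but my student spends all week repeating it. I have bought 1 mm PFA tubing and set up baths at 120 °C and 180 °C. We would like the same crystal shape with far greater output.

This mixture blocks heated tubing on its own, whereas boiling water fed with it keeps things moving, apparently because steam pushes the reaction droplets along. Merge 2 mL/min of precursor with 1.5 mL/min of water upstream of the baths, and deliberately let it boil. Leave out any back-pressure regulator. Cool the stream and anchor the outlet in a vented vessel behind your hood shield.

Expect around twentyfold higher output of uniform crystals, similar in shape but roughly twice as wide. Extended runs are untested, so watch for declining output in timed samples.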